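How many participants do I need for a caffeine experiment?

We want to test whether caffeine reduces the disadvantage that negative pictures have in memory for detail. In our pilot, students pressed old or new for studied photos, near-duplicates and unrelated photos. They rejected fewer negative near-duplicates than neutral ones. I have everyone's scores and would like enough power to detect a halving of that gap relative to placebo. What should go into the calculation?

First establish that the disadvantage exists. Your pilot credits a rejection both when someone spots a changed detail and when they fail to recall the studied photo. Neutral pictures might be winning because their originals come to mind less often. Reanalyzing those two-button responses cannot tell you which happened.

Repeat the pilot with an added "similar" button, consistently explained as "resembles one you studied but is not identical." Keep unrelated photos in both categories. For every student, work out these quantities by category:

- Discrimination is P(similar | near-duplicate) − P(similar | unrelated).
- Recognition is P(old | studied) − P(old | unrelated).
- The traditional comparison score is P(new | near-duplicate) − P(new | studied).

The first and third can point in opposite directions, so your supposed deficit could turn out to be an advantage. The evidence is thin and may depend on viewing time, so check using your intended exposure and delay.

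Then take the standard deviation of the negative-minus-neutral discrimination differences, choose the smallest caffeine effect worth detecting on that scale, and power the treatment-by-category interaction.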